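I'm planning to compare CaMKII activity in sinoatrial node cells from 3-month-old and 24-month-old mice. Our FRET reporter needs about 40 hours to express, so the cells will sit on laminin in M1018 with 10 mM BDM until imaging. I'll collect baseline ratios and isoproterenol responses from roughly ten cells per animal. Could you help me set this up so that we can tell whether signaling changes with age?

Settle the culture medium before committing your old mice. In M1018 with 10 mM BDM, adult mouse sinoatrial cells shorten and round up by 40 hours. A few still look fresh, so choosing ten attractive cells could leave you comparing an unrepresentative minority from each age. With 20 µM (S)-nitro-blebbistatin, cells retain their length and spindle shape.

Labs report different outcomes with BDM, so begin with a pilot.

1. Divide each of three isolations among no drug, BDM and (S)-nitro-blebbistatin.
2. Photograph random, wide fields at 0 and 40 hours.
3. Calculate 100 × elongated cells / all cells, counting the round ones too. Record midline lengths, and count cells per field to detect detachment.
4. Adopt the nitro compound if it does best. Keep BDM if it preserves cells well and is no worse, and confirm their function.

Then culture both ages identically, wash out the drug before FRET imaging, and compare responses with the mouse as your unit. If you have no animals for a pilot, put both age groups in 20 µM (S)-nitro-blebbistatin.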